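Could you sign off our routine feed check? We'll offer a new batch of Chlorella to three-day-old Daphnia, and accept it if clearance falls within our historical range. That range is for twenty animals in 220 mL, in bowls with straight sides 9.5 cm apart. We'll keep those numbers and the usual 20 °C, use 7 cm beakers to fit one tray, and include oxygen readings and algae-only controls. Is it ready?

One thing separates this run from your records besides the feed, and that is the animals' housing. A benchmark based on living performance may hold only in its original setting, since surroundings affect how animals move.

The beakers raise water depth divided by diameter from about 0.33 to 0.82. Daphnia swim more slowly in that geometry, probably because working upward against gravity makes them rest more. Clearance will tend to come out low, and you could discard perfectly good algae.

So it needs one change. Narrower, deeper water depresses grazing at equal volume, even while oxygen and controls look normal. Fetch a second tray and keep the bowls, filled to 3.1 cm. If you want beakers permanently, first compare both shapes side by side on an accepted batch, with six grazed vessels and six controls apiece, and then build a new acceptance range.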